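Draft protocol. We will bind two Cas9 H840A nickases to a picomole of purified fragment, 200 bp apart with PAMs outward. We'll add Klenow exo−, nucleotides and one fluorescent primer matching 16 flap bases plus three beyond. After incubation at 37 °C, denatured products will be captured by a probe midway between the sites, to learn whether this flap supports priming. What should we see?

Comments. The polymerase is heading toward a protein-bound site, and such encounters can truncate a copy. The far Cas9 probably does stop Klenow. That is thought to be why exponential amplification needs primers whose 3′ overhangs alone melt above 50 °C: the second primer must bind a strand lacking its flap sequence.

Your probe, however, sits about 100 bases before the obstacle, and nothing has to prime on the copy. Stopped and full-length strands carry the same label and capture sequence, so either should give fluorescence if priming occurs. Proceed as drafted.

1. Preincubate the fragment with guide-loaded Cas9 for 15 minutes.
2. Add the primer as designed, with polymerase and nucleotides.
3. Extend, denature, capture and wash.
4. Compare fluorescence with the usual control lacking Cas9.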